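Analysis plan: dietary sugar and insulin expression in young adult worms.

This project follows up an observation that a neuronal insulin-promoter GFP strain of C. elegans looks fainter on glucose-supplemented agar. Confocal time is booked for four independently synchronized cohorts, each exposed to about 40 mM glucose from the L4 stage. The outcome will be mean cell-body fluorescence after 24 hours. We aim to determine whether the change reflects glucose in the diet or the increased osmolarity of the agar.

**1. Include equimolar sorbitol in every cohort from the outset.** Sorbitol (S) will be the osmotic reference, run beside water (W), D-glucose (D) and L-glucose (L). L-glucose will test the need for metabolism. It cannot stand alone for osmolarity because it reacts chemically as D-glucose does and may lower the reporter itself, making a real sugar response look osmotic.

**2. Standardize exposure.** Each 10 mL plate will receive 400 µL of 1 M stock or water and will dry for one day before seeding. Images will be scored under coded labels.

**3. Estimate the components.** We will model plate means by treatment and cohort. Assuming additivity, the total D − W will be divided into osmotic (S − W), shared nonosmotic (L − S) and D-specific (D − L) parts, each with a 95% confidence interval.

**4. Require direct comparisons.** We will also report D − S. A nonosmotic claim for either glucose will require a difference from sorbitol. A nonsignificant S − W will not suffice.

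**5. Apply fixed interpretations.**

- Comparable decreases with all solutes will be reported as probably osmotic.
- Decreases with both glucoses but not sorbitol will favor a glucose effect that needs no metabolism.
- A decrease with D-glucose alone will suggest metabolism or stereospecific recognition.
- If the sorbitol plates are lost and both glucoses act, we will report the cause as undetermined.

**6. Check the alternatives.** All four treatments will be repeated on killed bacteria, as a live lawn can metabolize D-glucose and sorbitol. An unclear sorbitol response will prompt a further arm with a chemically unrelated osmolyte.

**7. State the limits.** We assume that sorbitol and glucose impose similar osmotic loads. L-glucose activity is not widely established and is absent for some phenotypes, so our own L − S estimate will decide the matter for this strain. We will not infer glycation or any other mechanism from this design.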